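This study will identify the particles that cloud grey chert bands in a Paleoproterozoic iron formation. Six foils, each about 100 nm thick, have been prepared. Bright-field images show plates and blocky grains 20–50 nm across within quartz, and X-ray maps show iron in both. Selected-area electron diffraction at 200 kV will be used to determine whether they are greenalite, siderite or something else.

We will amorphize the surrounding quartz with the beam before recording any pattern for indexing. Quartz loses its order faster than either candidate. Minimal exposure would preserve its dominant reflections and its double diffraction, which subtraction of quartz spots cannot remove.

Calibration, texture images, any valence measurements and an initial pattern will precede this irreversible treatment. We will then illuminate the entire selected area at imaging intensity, condensing gradually if necessary without fully focusing. Exposure will end when quartz gives only a halo near 4 Å and particle spots remain sharp. Those spots must match their initial positions at the same tilt, and new reflections will flag possible decomposition.

Spacings and angles will be indexed on several grains and checked against X-ray spectra. Greenalite will require both 7.2 Å basal planes and the roughly 23 Å superlattice in edge-on plates. Siderite will be matched to 3.59, 2.79, 2.35 and 1.73 Å.

Because dose thresholds are unmeasured, an expendable grain will be treated first. Should it fade with the quartz, we will use low-dose nanobeam diffraction on foil-spanning grains.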